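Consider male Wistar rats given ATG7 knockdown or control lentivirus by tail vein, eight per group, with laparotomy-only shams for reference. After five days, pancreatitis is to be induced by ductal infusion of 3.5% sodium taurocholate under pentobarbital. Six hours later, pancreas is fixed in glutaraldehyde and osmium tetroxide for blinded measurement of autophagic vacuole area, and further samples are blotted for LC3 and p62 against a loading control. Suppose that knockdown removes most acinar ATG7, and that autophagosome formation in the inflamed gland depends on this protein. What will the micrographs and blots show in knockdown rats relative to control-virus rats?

I'll follow an acinar cell through this. Over five days it loses most of its ATG7, so it becomes poor at attaching LC3 to membrane lipid, and p62 begins to escape its usual turnover. Then come anaesthesia, surgery and taurocholate, bringing calcium overload, organelle damage and a strong stimulus to form autophagosomes. The control-virus cell goes through the same handling but can build them.

My first worry is that a six-hour snapshot cannot separate increased formation from impaired clearance. That matters in pancreatitis, where lysosomal degradation is often defective, so abundant vacuoles and LC3-II in controls would not prove high flux. But could it reverse my comparison? ATG7 acts upstream of that bottleneck, and a cell making few autophagosomes has few to accumulate. Knockdown would have to slow clearance enough to offset the lost formation, and I see no reason to expect that. Poor clearance could raise p62 in controls too, narrowing that difference, but the knockdown cell has had a head start in accumulating it.

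I also wonder whether the cell is still intact when sampled. Taurocholate causes patchy necrosis, and swollen organelles or other injury vacuoles can form without ATG7. Infiltrating cells also contribute to the blot. These could dilute the contrast, but viable acini should remain at six hours, and scoring vacuoles containing recognisable cargo in those cells should preserve it.

I therefore expect knockdown rats to show a smaller autophagic vacuole area per area of cytoplasm, less LC3-II against the loading control, with LC3-I retained or increased, and more p62 than control-virus rats. Vacuoles and LC3-II should move towards the sham level without necessarily reaching it, and p62 will probably be the least sharp difference. I would read that as reduced autophagosome formation, without claiming that flux was increased in the inflamed controls.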